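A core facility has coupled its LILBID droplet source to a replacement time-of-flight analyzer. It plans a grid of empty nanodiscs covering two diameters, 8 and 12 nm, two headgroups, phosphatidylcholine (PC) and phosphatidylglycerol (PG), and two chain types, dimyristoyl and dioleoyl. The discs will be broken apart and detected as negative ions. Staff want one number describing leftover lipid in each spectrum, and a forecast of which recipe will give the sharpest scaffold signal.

Begin with one ion. A scaffold of mass M₀ that escapes with n lipids of mass m weighs M = M₀ + nm. Multiplying the mass-to-charge axis by the magnitude of the charge therefore puts adjacent adducts m apart.

Averaging over ions gives a mean n equal to the centroid shift divided by m. Sharpness, however, depends on how much n varies. Bare scaffold already has a full width at half maximum of W₀, and lipids enlarge it to W. Expressing the excess in lipid units gives the working estimate N = (W − W₀)/m. This reflects spread and need not equal the mean.

Now consider what sets n. An electrostatic argument would favor PG, since polar bonds strengthen as water leaves. Yet the scaffold wraps around the bilayer's tails, and PG has no advantage in practice. That structural explanation is untested, but the forecast should start from the chains. Dioleoyl PC and PG should tie. Dimyristoyl chains should cut PG by about half while leaving PC high. The smaller scaffold should carry several fewer dimyristoyl lipids, making 8 nm dimyristoyl PG the likely winner.

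The procedure follows from these relations.

1. Verify uniform discs by size exclusion, and be wary of scaffold trimers or tetramers, because faulty assembly also changes n.
2. Begin with 50 mM ammonium acetate near pH 7. Increase laser energy until monomers with resolved adducts emerge, then lock it so that samples are comparable.
3. Measure W₀ and each W, and compute N.
4. Check against the adduct ladder. Differences of one or two count as ties unless replication distinguishes them.
5. Confirm a membrane protein's activity before adopting the winning recipe for it.

The forecast has a narrow basis, so verify it on this analyzer. The grid also cannot separate chain length from unsaturation, because they change together.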